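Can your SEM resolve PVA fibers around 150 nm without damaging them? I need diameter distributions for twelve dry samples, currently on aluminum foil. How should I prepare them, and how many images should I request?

Yes, 150 nm fibers are well within reach of a field emission SEM, and a thin metal coat and low voltage normally prevent damage. Confirm the instrument type when booking, since a tungsten or benchtop model may need 5 to 10 kV and give softer edges. I'd request five measurement images and one overview per sample, or 72 in total, and allow about half a day.

Leave the fibers on the foil, which helps drain charge, and prepare them like this:

- Dry them overnight in a desiccator and transport them with desiccant. Skip fixation and rinsing, since water swells or dissolves PVA.
- Cut pieces about 5 mm square from equivalent positions on each sheet, ideally two or three per sample.
- Mount them fiber side up on carbon tape, with copper tape bridging the top surface to the stub.
- Sputter all twelve together with 3 to 5 nm of platinum or iridium. Gold/palladium also works but is grainier. Record the thickness, because coating can add up to about 10 nm to the diameter.

Start at 2 to 3 kV with a low probe current, secondary electron detection and a working distance near 5 mm. Take overviews at about 2,000 times and measurement images at about 20,000 times, aiming for 5 to 7 nm per pixel so each fiber spans at least 20 pixels. Focus beside the area you want, then move over to capture it. If fibers sag or drift, lower the current and average several fast scans.

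Choose well-separated fields without hunting for attractive ones, and measure 20 to 30 different fibers in each, giving 100 to 150 per sample. Measuring under a grid in ImageJ limits selection bias, while DiameterJ is faster for sparse mats with good contrast. Report histograms with the median and spread, counting beads separately.

Ask for original TIFFs with the pixel size, and keep spare uncoated pieces in case anything needs repeating.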